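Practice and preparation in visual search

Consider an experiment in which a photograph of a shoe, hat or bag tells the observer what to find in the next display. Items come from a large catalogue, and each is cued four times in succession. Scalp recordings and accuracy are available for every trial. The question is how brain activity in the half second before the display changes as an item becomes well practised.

A time window alone cannot name a component. Pictured objects may elicit a negative slow wave where the late positive component is expected. Repetition weakens this negativity, and the resulting upward shift mimics mounting memory load.

Begin by pooling presentations and examining mastoid-referenced midline traces and the 475–700 ms topography. Where a frontocentral negativity persists, measure signed average voltage at Cz and interpret upward shifts as attenuation. Give the preceding N2 (200–250 ms) and N400 (350–450 ms) their own scores. Because this account is provisional, compare any load claim with behaviour.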